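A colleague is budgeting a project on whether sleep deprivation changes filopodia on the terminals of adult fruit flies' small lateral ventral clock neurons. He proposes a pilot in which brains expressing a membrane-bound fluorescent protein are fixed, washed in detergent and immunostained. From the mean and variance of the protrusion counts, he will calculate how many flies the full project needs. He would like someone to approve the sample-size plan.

The calculation needs a different pilot. Fixed, immunostained terminals of these neurons can display far fewer filopodia than fresh ones, probably because of the processing. A well-preserved arbor does not rule this out. A mean and variance from depleted counts would size the project around whichever protrusions stayed visible.

He should retain the membrane label, as cytoplasmic labels can miss filopodia even in living tissue. He should dissect each brain without fixative, mount it in saline and record its native fluorescence straight away. Rested and deprived flies need the same reporter and the same interval between dissection and imaging.

The pilot should also follow individual terminals from the live state through fixation alone to detergent and staining, with blind scoring and unfixed controls held in saline equally long. That locates any loss and shows whether detergent-free fixation would do. Increasing counts in saline would suggest a dissection artefact.

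Approve the budget once he has recalculated the sample size from fresh-brain counts and allowed microscope time on every dissection day.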